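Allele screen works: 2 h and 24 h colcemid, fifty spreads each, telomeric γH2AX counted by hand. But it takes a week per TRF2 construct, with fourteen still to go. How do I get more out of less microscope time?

Run the remaining fourteen at 24 h only, with 20 to 25 spreads each, and save the full design for hits. That cuts first-pass imaging by at least three quarters, while halving the spreads widens the standard error only about 1.4-fold. Subsample your existing counts first to check that you would still catch the smallest effect you care about.

Prepare the 2 h slides anyway, plus an untreated coverslip per allele, and store them stained, cold and dark. Image both for any allele that differs from wild type, scoring about 45 interphase nuclei. The 2 h count alone cannot establish constitutive damage, because some TRF2 basic-domain mutants appear to shorten the usual four-hour lag before arrest deprotects telomeres. Raised 2 h counts with normal interphase counts suggest this, and subtracting 2 h from 24 h would then understate the mitotic defect. Process four or five constructs together, with wild type and a known hit in every batch, and TRF2 knockdown alone as the interphase positive control.

At the microscope, tile the cytospin spot in DAPI at 10x, mark the spreads and let a multiposition run collect the 63x stacks unattended. Choosing on DAPI also avoids bias. If a nearby cytogenetics lab has a Metafer, it can do the finding too.

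Count offline in Fiji or CellProfiler by masking chromosomes, detecting telomere spots and measuring γH2AX around each against local background. Validate against your hand-scored images, including both weak and heavy damage, and check the overlays. If it disagrees, blinded manual counting from saved images still frees the microscope.

Confirm hits and borderline alleles in three independent experiments, since extra repeats buy more confidence than extra spreads.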